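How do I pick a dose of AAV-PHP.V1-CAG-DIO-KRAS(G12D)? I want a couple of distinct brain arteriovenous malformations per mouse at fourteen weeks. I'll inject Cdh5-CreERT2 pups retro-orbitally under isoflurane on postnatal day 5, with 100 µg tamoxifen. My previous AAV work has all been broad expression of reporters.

Best answer: Your experience comes from a job with different demands, and forecasts tend to resemble the cases they came from. Sequencers who predict viral yield from a culture-adapted strain overestimate it for field samples, possibly because those contain less virus.

Reporter work will likewise steer you high, since it needs many cells and each lesion probably needs just one rare event. Even 1×10⁹ genome copies gives nearly 60 lesions and costs you survivors.

Dose by lesion number, allowing roughly 1.6×10⁷ copies for each. Start at 3×10⁷ per pup for about two lesions and adult survival. That proportionality is thinly supported and lots differ, so pilot 1×10⁷, 3×10⁷ and 1×10⁸, recording survival and counting across entire brains at fourteen weeks.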